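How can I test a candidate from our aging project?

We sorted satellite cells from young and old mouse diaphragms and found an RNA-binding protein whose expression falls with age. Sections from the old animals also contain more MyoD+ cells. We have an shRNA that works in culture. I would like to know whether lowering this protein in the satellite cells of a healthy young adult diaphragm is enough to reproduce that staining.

**Best answer:** MyoD appears when satellite cells activate, whether from knockdown or damage, so injuring muscle to help infection would confound your answer. Although RCAS favors dividing cells, repeated intravenous doses can label enough without injury.

Give Pax7-CreERT2;Rosa26-LSL-tva mice tamoxifen. Three days later, begin three daily tail-vein injections of concentrated RCASBP(A) carrying mCherry and targeting or scrambled shRNA. Three weeks afterward, labeled control cells should be over 95% Pax7+ and under 5% MyoD+. More MyoD and labeled fibers after knockdown indicate activation.

Results are mixed across labs, so first measure what fraction of diaphragm Pax7+ cells you label.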